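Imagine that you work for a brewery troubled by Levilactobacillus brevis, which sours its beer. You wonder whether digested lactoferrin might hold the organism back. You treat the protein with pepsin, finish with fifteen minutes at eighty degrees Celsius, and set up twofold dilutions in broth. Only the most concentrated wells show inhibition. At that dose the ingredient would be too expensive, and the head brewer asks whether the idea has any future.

Before you answer, think about what else was in the tube when you cooked the enzyme. Every antibacterial fragment got the same treatment, and a lactoferrin digest can come out with only about a twentieth of the potency it would have had unheated.

Some of you will object that lactoferricin is heat stable. It is, but you made a mixture, and its activity may come from bigger pieces or from peptides cooperating. Perhaps heat unfolds or clumps them. That mechanism is unproven, and we cannot assume the same loss for a brewery strain.

So make a fresh digest and split it. Heat one half as before. Into the other, slowly stir one molar sodium hydroxide until the pH settles at 8.0, which also puts pepsin out of action. Bring both to the same pH and salt content, find each minimum inhibitory concentration, and divide heated by unheated. Two is ordinary dilution noise. Four or more, across independent digests, suggests that heating was hiding activity.

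Base your costing on the unheated sample. It may still be weak against this species, and if it looks good, you must confirm that in beer.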